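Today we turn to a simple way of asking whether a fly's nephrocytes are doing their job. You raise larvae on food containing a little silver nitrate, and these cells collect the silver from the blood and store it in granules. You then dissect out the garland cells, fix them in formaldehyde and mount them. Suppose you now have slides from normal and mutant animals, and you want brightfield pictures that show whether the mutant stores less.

Before you take a picture, give the cells ultraviolet light. Your instinct may be to protect silver from it, but the granules can be a faint yellow, so even healthy cells may look nearly empty. Focus in brightfield, shine the mercury lamp through the DAPI filter for about 10 seconds, then switch back and shoot. The granules turn brown and stay brown. Ten seconds is only a working figure, so check on a spare control that darkening has finished. Because colour now reflects light as well as silver, give every cluster the same dose, however blank it looks.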